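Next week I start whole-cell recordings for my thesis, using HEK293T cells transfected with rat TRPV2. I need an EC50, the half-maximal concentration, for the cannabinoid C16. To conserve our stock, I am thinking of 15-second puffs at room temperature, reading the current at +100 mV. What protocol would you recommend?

Those puffs would spend your stock on underestimates. Preheating greatly boosts rat TRPV2's small C16 currents in HEK293T cells, but at 25 °C they are still increasing minutes later.

Before adding drug, hold at −70 mV and heat once from 25 to about 60 °C at 5 °C/s. Then keep the solution at 42 °C, measure the baseline, and perfuse 10, 30, 60 and 100 µM, confirming a plateau each time.

Fit the Hill equation after baseline subtraction. If the curve remains steep at 100 µM, call the EC50 unresolved. Otherwise, report it as apparent, for preheated channels at 42 °C.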